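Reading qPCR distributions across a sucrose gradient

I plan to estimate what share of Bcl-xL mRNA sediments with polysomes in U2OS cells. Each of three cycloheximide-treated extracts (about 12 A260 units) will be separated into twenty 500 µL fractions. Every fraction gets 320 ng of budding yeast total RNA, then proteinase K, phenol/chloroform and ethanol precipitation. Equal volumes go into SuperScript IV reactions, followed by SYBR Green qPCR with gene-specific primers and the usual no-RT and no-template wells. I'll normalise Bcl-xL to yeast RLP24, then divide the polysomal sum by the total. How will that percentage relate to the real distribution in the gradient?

The calculation depends on the yeast RNA reporting losses without disturbing the measurement. Each fraction receives the same amount before extraction, so RLP24 tracks differences in recovery and reverse transcription. Dividing by it puts all twenty fractions on a common scale.

Could the yeast material compete with the human target? Twelve A260 units correspond to roughly 500 µg of RNA, or about 25 µg per fraction on average, although it is unevenly distributed. The 320 ng spike is around 1% of that average, and even in an RNA-poor fraction it is far below the microgram capacity of a SuperScript IV reaction. During qPCR, gene-specific primers are in vast excess over template, and with SYBR Green the two targets are amplified in separate wells. Yeast cDNA in a Bcl-xL well is therefore unamplified background that consumes essentially no reagents. Competition will not distort the profile.

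For each fraction, calculate the linear ratio as 2 raised to the power of (RLP24 Ct minus Bcl-xL Ct), or use your measured efficiencies. Sum the fractions assigned to polysomes on the A254 trace, divide by the sum of all twenty, and do this separately for each extract. The constant spike amount cancels.

The resulting percentage should closely match the real share of Bcl-xL mRNA sedimenting in the polysome region, within ordinary pipetting and qPCR error, and your three gradients will show how reproducible it is.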